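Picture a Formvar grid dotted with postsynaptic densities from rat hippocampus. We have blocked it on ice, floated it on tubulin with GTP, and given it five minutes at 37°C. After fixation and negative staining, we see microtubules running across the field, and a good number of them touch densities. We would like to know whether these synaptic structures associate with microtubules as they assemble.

Before you count, ask what is holding those microtubules down. It could be the film, which can be sticky at 37°C despite blocking on ice. Warming may uncover new sites, though that explanation is unproven, and warm buffer would do nothing to cover them. So we start over and block twice, first cold, then for fifteen minutes at 37°C in ten percent goat serum with protease inhibitors. Only then do we add tubulin. Check that a grid without densities comes out nearly bare, and judge your contacts against identically treated beads.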